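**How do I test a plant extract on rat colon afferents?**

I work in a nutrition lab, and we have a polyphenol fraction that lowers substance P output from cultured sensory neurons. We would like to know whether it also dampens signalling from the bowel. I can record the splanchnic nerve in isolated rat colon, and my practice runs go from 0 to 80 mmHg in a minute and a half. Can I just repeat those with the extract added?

**Best answer:** You could get a false negative. In mouse colon, a fill that quick produces no measurable substance P contribution. With sustained filling to high pressure, the peptide accounts for something like a third of the response. Even the mouse evidence is slim, so you will need to establish this in rats.

Start with the pump. The mouse setting is 1 mL/h, but a rat colon holds more. Use pilot tissue to find a rate that reaches 120 mmHg in about 10 minutes, then keep it fixed.

Quiet the muscle with 10 µM atropine and 10 µM nifedipine. Make two fills to just 40 mmHg, which should release little peptide. Add the treatment and leave it on for one fill to 120 mmHg. Subtract resting activity, divide by the peak rise in the second gentle fill, and multiply by 100.

Compare curve areas from separate colons given extract, vehicle or an NK1 antagonist effective in rats. The antagonist must reduce firing before you trust a null. Check compliance, and test quick fills separately, since inhibition there too suggests altered transduction or excitability.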